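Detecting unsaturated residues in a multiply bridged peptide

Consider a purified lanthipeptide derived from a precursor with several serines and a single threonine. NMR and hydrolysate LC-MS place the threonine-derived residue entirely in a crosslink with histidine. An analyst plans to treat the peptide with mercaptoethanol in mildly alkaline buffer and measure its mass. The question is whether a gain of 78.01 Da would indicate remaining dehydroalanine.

This mass gain arises when the thiol adds across the double bond of a dehydrated residue. Free dehydrobutyrine can complicate the assignment, because in at least one scaffold it reacts inside a labionin ring under conditions that spare its linear counterpart. Where it could be present, free cysteine and ring type must be established first.

Here the only dehydrobutyrine has been consumed in the histidine crosslink, which blocks addition. The ordinary interpretation therefore holds, and the analyst should assign the adduct to remaining dehydroalanine.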